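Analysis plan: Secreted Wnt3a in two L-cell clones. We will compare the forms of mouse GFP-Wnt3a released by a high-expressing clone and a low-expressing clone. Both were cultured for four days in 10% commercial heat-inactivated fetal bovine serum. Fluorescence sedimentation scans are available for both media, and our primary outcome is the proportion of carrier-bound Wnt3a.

We expect mainly high-molecular-weight Wnt3a from both clones, because treating serum at 56 °C impairs formation of the 7 S afamin complex. A small peak alone therefore cannot indicate a clone defect. We will reculture each clone with one serum lot, used unheated, heated, or heated with purified afamin, and divide each region's background-corrected c(s) area by the total. Rescue by afamin will implicate the serum. Even unheated serum should leave roughly half the signal in assemblies. These appear active and dissociable by Wnt-binding proteins, so we will not score them as lost product.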